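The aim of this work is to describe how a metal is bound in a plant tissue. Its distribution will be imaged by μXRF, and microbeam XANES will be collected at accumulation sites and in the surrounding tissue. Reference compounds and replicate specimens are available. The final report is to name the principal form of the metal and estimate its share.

Tissue-wide estimates will rest on bulk XANES of matched specimens, measured frozen or intact under a broad beam. Uniformity will be judged by comparing accumulation sites with this spectrum, under common standards and energy calibration. Resemblance to surrounding points cannot establish it, because a point that yields a good spectrum may still be well above the typical concentration. Most of the metal could lie below the sampled range in another form.

Each point will therefore be labeled by its position on the map's intensity histogram, after allowance for thickness. Coverage will be reported as the share of a representative map's background-subtracted counts that comes from pixels within the sampled range. Where coverage is poor, spare time will go to longer counts, a wider beam or summed weak spectra in dim areas.

Finally, the bulk spectrum will be fitted as a mixture of the point spectra. A misfit will be interpreted cautiously, since evidence separating missed pools from preparation effects is limited. Measuring both intact and ground replicates will test the role of preparation.

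If bulk data are lacking and coverage remains poor, whole-tissue speciation will be declared undetermined.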